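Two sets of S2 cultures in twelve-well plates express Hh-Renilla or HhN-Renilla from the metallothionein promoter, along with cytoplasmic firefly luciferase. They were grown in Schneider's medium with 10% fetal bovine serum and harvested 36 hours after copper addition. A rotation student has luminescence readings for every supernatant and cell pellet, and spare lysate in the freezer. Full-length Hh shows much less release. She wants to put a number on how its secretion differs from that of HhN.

The usual approach divides medium activity by lysate activity and credits the difference to the anchor, but this assumes that all cellular Hh has been anchored. Hh begins as a precursor that must react with cholesterol to cleave. S2 cells make no sterols, so overexpression in serum alone can leave precursor waiting in the endoplasmic reticulum.

Let P be cellular precursor, M mature cellular protein and S secreted protein. If all are equally luminescent and only mature protein exits, the measured ratio is

R = S/(M + P).

Defining the processed fraction as f = M/(M + P) gives

R = f × S/M, so S/M = R/f.

A lysate that is half precursor therefore understates release about twofold. Division corrects the denominator, but it cannot supply the mature protein that was never made. The main remedy is to provide the missing reactant.

1. Repeat the experiment with water-dispersible cholesterol at 1× (4 µL/mL of a 250× stock), beginning after transfection and five days ahead of induction. For a short experiment, begin before transfection.

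2. Maintain it for both constructs through every medium change, including the 36 hours in fresh medium with 100 µM copper sulfate.

3. Test 0, 0.5×, 1× and 2×, since sera and expression levels vary. On signalling-domain blots, measure P near 80 kDa and M near 56 kDa. Keep the lowest well-tolerated dose at which f stops rising.

4. Remeasure R, following health with firefly activity and including a carrier-only control if possible. Relief of a shortage predicts higher f and R for Hh, but no higher R for HhN, which needs no cleavage.

5. Report the dose, f and R, using R/f to estimate the residual bias.

Nothing in this derivation makes HhN a freely secreted reference. It accumulates in the endoplasmic reticulum and Golgi and traffics differently, so the corrected difference is not a measure of anchor strength.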